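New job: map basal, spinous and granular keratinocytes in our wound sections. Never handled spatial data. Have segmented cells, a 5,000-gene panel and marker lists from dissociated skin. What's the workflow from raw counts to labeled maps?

I'd cluster the cells, label the clusters with your markers, and check them against the histology. Seurat or Scanpy with Squidpy will do it all. Start with one section that includes unwounded edge.

1. Overlay the segmentation on the image, checking for merged basal cells and fragmented granular cells.
2. Remove cells below roughly 20 to 50 transcripts and those with extreme areas. Map the discards to ensure you haven't erased a layer.
3. Keep the raw counts, normalize to the median total, log-transform, and run Leiden clustering on about 30 PCs.
4. Identify keratinocytes and recluster them, setting follicles and glands aside.
5. Trim your lists to genes on the panel. Useful anchors are KRT5, KRT15 and COL17A1 for basal, KRT1, KRT10 and DSG1 for spinous, and FLG and LOR (LORICRIN) for granular. Panels may omit abundant keratins.
6. Give wound-activated cells (KRT6A, KRT16, KRT17) and migrating cells (LAMC2, ITGA5) their own labels, since they fit normal layers poorly. Leave ambiguous cells unassigned.
7. Plot labels at cell coordinates beside the H&E. Once intact skin shows the right layer order, run the remaining sections.

If layers blur, suspect transcripts spilling between neighbors and try resegmenting with Proseg or Baysor. If too few markers survive, transfer labels from an annotated wound reference with RCTD.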